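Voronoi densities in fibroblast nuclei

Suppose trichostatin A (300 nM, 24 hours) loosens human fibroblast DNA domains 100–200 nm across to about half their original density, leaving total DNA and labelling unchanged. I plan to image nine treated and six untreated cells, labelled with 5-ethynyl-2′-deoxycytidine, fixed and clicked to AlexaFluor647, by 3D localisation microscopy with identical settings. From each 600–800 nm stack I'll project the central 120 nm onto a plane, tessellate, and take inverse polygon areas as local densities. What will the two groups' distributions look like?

I'll first set the domain size against the slice. Halving density at constant DNA content doubles the volume, so each domain widens by about 26%, from 100–200 nm to roughly 125–250 nm. A domain contained entirely within the slice would spread the same localisations over 1.6 times the area, leaving about 0.63 of its projected density. One that spans the slice would fall to about 0.5.

Could flattening hide that change by superimposing DNA? It would if the slice held several domains stacked in depth, as the full 600–800 nm might. But 120 nm is about one domain thick or less, so overlap should be limited. Axial uncertainty of roughly 50 nm blurs the slice boundaries similarly in both groups. Projection should soften the contrast a little without erasing or reversing it.

Next I wonder whether sampling runs out. At a rough spacing of 10–30 nm between localisations, a 150 nm domain holds about 20 to 180 of them, enough to resolve a twofold change across the many domains in each nucleus. Repeated blinking adds tiny polygons in both groups, and overlapping emitters can cause undercounting in the densest regions. Both would compress the difference somewhat, but with ordinary sparse blinking the polygon sizes should still track domain density.

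I therefore expect two broad, right-skewed, overlapping distributions, with the treated one shifted towards lower densities and its high-density tail depleted. Values within domains should fall to roughly 0.5–0.7 of control, corresponding to polygons about 1.4 to 2 times larger. The whole-nucleus median may shift less, because DNA outside those domains also contributes. Total localisations per nucleus need not fall, since the same DNA is simply spread more evenly.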